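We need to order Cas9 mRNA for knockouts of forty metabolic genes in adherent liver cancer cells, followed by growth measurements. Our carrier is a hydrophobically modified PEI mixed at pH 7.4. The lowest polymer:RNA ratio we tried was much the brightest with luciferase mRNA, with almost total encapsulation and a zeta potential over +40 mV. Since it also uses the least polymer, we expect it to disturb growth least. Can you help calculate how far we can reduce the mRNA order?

Most people would scale the order down in proportion to the luciferase advantage. Hold off, because that advantage may come from aggregation. Low ratios can pass both your checks yet form large particles that probably settle onto cells. Your brightest formulation could then be your most toxic, confounding every growth measurement. A severalfold reporter gain may also buy only modestly more editing.

First, determine diameters at roughly two, four and eight times the ratio where dye exclusion plateaus, including your favored recipe. Use your working complexation time, and check in medium too. Measure viability at equal RNA doses.

If your favorite is around a micron or larger, mix identical quantities at pH 5.4, and run controls with just buffer and just polymer. A fall in size accompanied by healthier cells supports aggregation as the cause. For production, try extra polymer first, since acidic mixing can sacrifice substantial editing.

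This behavior rests on limited evidence, so titrate editing in your own cells using a dispersed, tolerated formulation. Multiply the lowest adequate dose per well by your total wells, then add a margin for repeats.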